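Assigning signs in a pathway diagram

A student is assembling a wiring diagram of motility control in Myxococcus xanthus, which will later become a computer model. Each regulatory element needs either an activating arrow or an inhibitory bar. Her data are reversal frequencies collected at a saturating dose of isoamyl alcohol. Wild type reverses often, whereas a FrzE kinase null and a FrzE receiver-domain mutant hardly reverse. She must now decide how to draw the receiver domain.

These data invite an activating arrow, but they cannot establish the sign. Losing a brake under strong stimulation can stop switching, probably through excess signal. Before drawing, titrate all three strains from zero through the wild-type plateau. A brake mutant starts above wild type and then falls below it, whereas the null stays low. Next, weaken the receiver mutant's pathway by deleting the amplifier FrzZ. If high-dose reversals return, draw an inhibitory bar, because cells short of signal would gain nothing from losing an amplifier.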